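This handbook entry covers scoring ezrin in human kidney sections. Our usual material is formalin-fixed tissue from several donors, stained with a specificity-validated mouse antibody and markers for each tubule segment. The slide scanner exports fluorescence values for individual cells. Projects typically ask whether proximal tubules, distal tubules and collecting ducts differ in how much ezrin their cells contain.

1. Add a rabbit antibody against a different part of ezrin before scoring abundance. This step matters most, because a specific antibody can still misorder segments if its epitope is less accessible in some. Adding donors cannot correct that.

2. Titrate both reagents, run each alone and exchange their fluorophores, because competition and channel effects can distort the comparison.

3. Outline cells from independent markers so that ezrin brightness does not shape the masks. Record background-subtracted means A and B.

4. For cells well above background, obtain d = log2(A/median A) − log2(B/median B). Use field medians to cancel overall brightness differences.

5. Plot d by segment, with donors as replicates, because pooled correlation can conceal one discordant segment. One unit between segments represents twofold disagreement.

6. Compare segments with each antibody separately. Approve a finding only when the directions match and the disagreement is small beside the effect.

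7. Refer conflicts for mass spectrometry of isolated segments, since neither averaging nor choosing the stronger stain establishes abundance. Meanwhile, report labeling intensity with the named reagent.

These steps are reasoned precautions and have not been formally validated.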